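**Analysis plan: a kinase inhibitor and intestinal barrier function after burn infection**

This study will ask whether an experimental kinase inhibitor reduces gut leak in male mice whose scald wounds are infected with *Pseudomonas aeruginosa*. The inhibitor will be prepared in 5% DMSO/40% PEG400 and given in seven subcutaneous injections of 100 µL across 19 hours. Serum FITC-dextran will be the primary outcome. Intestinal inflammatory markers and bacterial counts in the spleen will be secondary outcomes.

**Primary comparison.** Inhibitor-treated mice will be compared with infected mice receiving vehicle at an identical volume, site and schedule. The vehicle alone improves all three outcomes in this model, lowering permeability by around half, so a comparison with untreated mice would overstate the inhibitor's effect. That improvement is documented for a single strain, and we will assume it applies to ours until checked.

**Preliminary experiment.** Drug-free infected mice will be randomized to vehicle, saline on the same regimen, or no injections, in numbers sufficient to detect a meaningful change in the primary outcome. It is not established whether the benefit reflects solvent activity or fluid resuscitation, and broth assays cannot resolve this.

**Choice of vehicle.** The following rules will apply.

1. If confidence intervals show that all differences are small relative to the anticipated drug effect, we will retain DMSO/PEG400. A nonsignificant test alone will not suffice.
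2. If saline and vehicle give equal benefit, we will regard fluid as the probable cause and retain the vehicle with matched volumes.
3. If vehicle is meaningfully better than saline, we will conclude that the solvents contribute, without inferring a mechanism. We will then try aqueous 2-hydroxypropyl-β-cyclodextrin or sulfobutylether-β-cyclodextrin at 10–20% w/v. As neither is known to be inert here, adoption will require adequate solubility and a satisfactory repeat pilot.
4. If no alternative qualifies, we will use the lowest practical DMSO/PEG400 exposure and plan for a smaller drug effect.

**Sample size.** Each arm will contain approximately 16 × (SD/Δ)² mice, for 80% power at two-sided 5% significance. SD will come from vehicle-treated animals, and Δ will be the smallest worthwhile improvement over vehicle.

**Reporting.** An untreated infected arm will show the vehicle's contribution. We will declare efficacy only if the 95% confidence interval for inhibitor versus matched vehicle excludes zero in the inhibitor's favor.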